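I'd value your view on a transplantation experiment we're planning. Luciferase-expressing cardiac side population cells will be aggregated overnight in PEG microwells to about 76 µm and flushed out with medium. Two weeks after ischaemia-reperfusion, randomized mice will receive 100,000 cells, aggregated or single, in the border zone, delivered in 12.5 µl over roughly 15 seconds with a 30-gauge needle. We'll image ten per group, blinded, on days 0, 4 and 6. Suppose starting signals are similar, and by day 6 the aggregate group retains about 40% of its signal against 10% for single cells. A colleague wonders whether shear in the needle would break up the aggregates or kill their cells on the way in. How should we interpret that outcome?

The detail that matters for your colleague's question is the flow rate, which is only about 0.8 µl per second. A standard 30-gauge needle has a bore of roughly 160 µm, so the mean velocity is around 4 cm per second and the shear rate at the wall is roughly 2,000 per second. In a watery medium, that gives a stress of about 2 Pa at the wall, falling to zero at the centre. This is comparable to what arterial endothelium experiences continuously, and your cells will feel it for around half a second or less. Acute membrane damage generally takes far higher stresses, and such a brief, mild exposure is unlikely to pull apart cells that have adhered overnight. At 76 µm, the aggregates are about half the width of the bore, so they needn't squeeze through. A few loose surface cells might be shed, but the clusters should arrive essentially intact and alive.

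The outcome you describe also points away from needle damage. Firefly luciferase needs ATP, so similar day 0 signals suggest that similar numbers of living cells were delivered. If the aggregates had broken up, the groups would have become more alike, and if their cells had suffered delayed injury, that group would have lost signal faster. Neither would give aggregates a fourfold advantage.

Provided the gap is clear against the variation among your ten mice per group, you can conclude that aggregation improves the persistence of viable transplanted cells in the injured heart by about fourfold at day 6. That measure includes both staying at the site and surviving there, along with any proliferation. I would keep the needle and injection rate as planned.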